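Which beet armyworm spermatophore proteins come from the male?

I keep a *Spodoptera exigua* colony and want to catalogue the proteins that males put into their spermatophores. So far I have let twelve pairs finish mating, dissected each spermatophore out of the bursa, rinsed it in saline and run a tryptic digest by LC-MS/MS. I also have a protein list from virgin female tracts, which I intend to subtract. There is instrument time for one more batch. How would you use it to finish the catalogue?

Best answer: Spend it on spermatophores formed outside the female. An *S. exigua* male whose mate is removed five minutes into copulation goes on to complete his spermatophore without her.

Your present samples formed against female tissues and secretions, which rinsing may not remove, so your list could be inflated by an unknown amount. Subtraction would also discard proteins that both sexes make.

1. Pair virgin adults during the dark period, and note when each pair couples.
2. After five minutes, ease them apart without injuring his genitalia, and remove the female.
3. Keep the male alive in a clean container while he continues producing the spermatophore.
4. Wait until it is complete, then take it from him with clean forceps. Reject damaged or partial specimens.
5. Snap-freeze it after a short, consistent delay, and extract with protease inhibitors.
6. Allow semi-tryptic peptides in your search, and include virgin male accessory glands as a reference for proteins before transfer.

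The last two steps matter because protein cleavage still occurs in these spermatophores, which points to proteases from the male himself. A strictly tryptic search would miss peptides ending at cuts that trypsin does not make.

Practise on a few pairs first, since completion time, success rate and the best way to separate the moths are not established. Record when growth stops, and compare the bulb, neck and filling with those of spermatophores dissected straight after natural matings.

The protein evidence for this method is limited to immunoblots of one protein. Purity is inferred from how the spermatophore forms, and even brief coupling could leave female traces. Nor is it known whether the whole proteome matches the natural one. Check your new list against your dissected samples and virgin tracts of both sexes, flagging shared proteins without automatically deleting them.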